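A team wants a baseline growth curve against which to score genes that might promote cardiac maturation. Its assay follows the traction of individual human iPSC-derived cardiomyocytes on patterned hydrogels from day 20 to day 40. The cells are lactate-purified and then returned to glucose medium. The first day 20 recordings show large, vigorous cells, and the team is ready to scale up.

A hurried baseline could mistake medium-driven decline for normal development. Each score is day 40 force divided by the same cell's day 20 force, so it requires a survivor. Restoring glucose tends to raise the denominator, lower the numerator and remove cells sooner, especially on stiff gels. The medium must therefore be chosen for late performance. Keep cells in glucose-free purification medium with 4 mM sodium DL-lactate through replating to day 40, feeding every two days without any glucose interval. Reports conflict, so first compare both media's scores and retention at every stiffness.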